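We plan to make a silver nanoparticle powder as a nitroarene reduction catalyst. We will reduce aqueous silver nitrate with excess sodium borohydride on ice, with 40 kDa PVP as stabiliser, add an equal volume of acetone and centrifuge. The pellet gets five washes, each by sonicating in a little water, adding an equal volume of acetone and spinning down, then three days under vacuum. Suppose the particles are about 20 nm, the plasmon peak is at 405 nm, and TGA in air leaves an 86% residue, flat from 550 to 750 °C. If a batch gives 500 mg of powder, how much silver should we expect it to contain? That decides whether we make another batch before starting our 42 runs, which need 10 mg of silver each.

An 86% residue from 500 mg is 430 mg, and your runs need 420 mg. That leaves only 10 mg to spare, so it matters whether everything surviving the furnace is silver.

Unburnt PVP is unlikely to contribute much after a flat plateau in air, and silver oxide decomposes well below 550 °C. The plasmon peak supports small metallic particles but says nothing about colourless material beside them. Sodium nitrate is soluble enough to wash away.

The borohydride, however, becomes sodium borate. Reducing about four millimoles of silver with a severalfold excess could produce around a gram of it, more than the silver itself. Acetone precipitates sodium borates, so each wash may dissolve the salt and then return much of it to the pellet. If the mixture holds a few milligrams per millilitre, five small washes remove only a hundred or so milligrams. Whatever remains loses water on heating and leaves a stable glass, giving an equally flat plateau.

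Can we estimate how much? Particles of 20 nm offer about 29 square metres per gram, or roughly ten in your batch. At one to three milligrams per square metre, bound PVP accounts for perhaps 20 mg, while free polymer should largely wash out. Yet the powder loses 70 mg. The difference could include extra polymer, but it also fits water held by borate, which vacuum drying need not remove. Fifty milligrams of such water would accompany roughly 60 to 100 mg of anhydrous salt, all counted as residue.

I would budget for about 350 mg of silver, enough for roughly 35 runs, and make another batch before starting. That figure is rough, and borate carryover is an inference, but I think a shortfall is distinctly more likely than not. Blend the batches and measure silver in a nitric acid digest by ICP, then use that value to weigh out the catalyst for every run.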